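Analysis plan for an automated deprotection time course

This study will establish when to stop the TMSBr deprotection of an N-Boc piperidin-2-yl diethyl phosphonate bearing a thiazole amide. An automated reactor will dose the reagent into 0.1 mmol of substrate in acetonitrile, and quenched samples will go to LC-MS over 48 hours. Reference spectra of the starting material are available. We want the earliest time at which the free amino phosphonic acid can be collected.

Plain TMSBr is expected to cause N-alkylation, and the N-ethyl product would be mistaken for unfinished monoethyl ester, since both lie 28 mass units above the target. To avoid it, we will load 3-mercaptopropyl silica (3.5 equivalents) and triethylamine (6.0 equivalents) before dosing TMSBr (5.0 equivalents) at 0 °C, then warm to room temperature.

Any persistent +28 peak will be assigned by proton NMR after desalting. N-ethyl will prompt a repeat with more silica, and O-ethyl a longer reaction. We will collect once Boc and both esters are gone.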